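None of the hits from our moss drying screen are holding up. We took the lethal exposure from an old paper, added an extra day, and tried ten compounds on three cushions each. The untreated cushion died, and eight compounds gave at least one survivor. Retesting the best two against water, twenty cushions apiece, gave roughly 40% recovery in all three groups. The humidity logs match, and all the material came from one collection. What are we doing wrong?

Your retest is probably right, and the original hits were background survival. The screen assumed that every untreated cushion would die, but a published lethal exposure can rest on very few samples, and an extra day doesn't guarantee it kills your moss. If 40% of cushions recover anyway, the chance of at least one survivor among three is 78%, so ten inactive compounds should give about eight hits, just as you found. The single untreated cushion had a 60% chance of dying, so it couldn't show that the exposure was lethal.

For the next screen, I'd do this:

1. Find your own exposure, since tolerance varies with collection and drying speed. Try about five durations, from half to four times the current one, with ten untreated cushions each, and choose one leaving 10 to 20% recovery. If survival plateaus, dry faster.
2. Standardise the material. Trim cushions to one size, keep them hydrated together for a week or two to reduce field hardening, and blot them alike.
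3. Use about ten pieces per compound and twenty to thirty vehicle controls, splitting each parent cushion across treatments and randomising positions. If moss is short, test fewer compounds before shrinking the groups. Include undried pieces and, as a likely positive control, a 24-hour pretreatment with 10 to 100 µM abscisic acid.
4. Score green area or Fv/Fm blind at fixed times, and retest only compounds that clearly beat that run's controls.

Set the two retested compounds aside at those doses. The other eight haven't had a fair test yet, so include them again.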